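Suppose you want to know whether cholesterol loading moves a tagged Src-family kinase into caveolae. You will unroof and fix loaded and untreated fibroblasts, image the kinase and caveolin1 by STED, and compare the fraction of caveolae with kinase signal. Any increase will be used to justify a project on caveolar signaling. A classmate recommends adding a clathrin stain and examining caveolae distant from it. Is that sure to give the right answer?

**1. Can a partial overlap really mislead, and will the extra stain help?**

Yes to both. In STED images of unroofed fibroblasts, tagged EHBP1, a true resident of highly curved caveolae, coincides with around 20% of caveolin1 spots. At least one overexpressed mutant of dynamin2 comes close to that, despite accumulating at clathrin sites and hardly at all at caveolae. A rise in your kinase's percentage therefore does not establish entry into caveolae.

The stain does show whether the kinase occupies clathrin sites. Thermo Fisher's MA1-065, against clathrin heavy chain, works at 1:2000. Whether three colors score caveolae more accurately than two has not been established.

**2. How should the distant caveolae be analyzed, and what does the result prove?**

Score them one by one, taking several hundred from several cells in each condition. Try a minimum of 150 nm between caveolar and clathrin edges, treating that distance as adjustable. Score caveola-free patches of equal size and equal remoteness from clathrin in the same way. Then calculate:

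Excess = fraction of caveolae positive − fraction of patches positive.

Each condition needs its own patches, because more kinase anywhere on the membrane would increase accidental hits. Does a clear excess rule out chance and neighboring clathrin as its source? Yes. Without one, report that association was undetectable away from clathrin and that overlap close to it remains open.

**3. Would a larger excess after loading be enough to launch the project?**

No. It would justify confirmation. Stain the endogenous kinase in both conditions and correlate STED with platinum replica electron microscopy, which recognizes caveolae structurally. Budget for replica preparation and alignment, and remember that fleeting or low-level binding may go unseen. Launch the caveolar signaling project only if the excess grows with loading and the native kinase appears at caveolae in those images.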